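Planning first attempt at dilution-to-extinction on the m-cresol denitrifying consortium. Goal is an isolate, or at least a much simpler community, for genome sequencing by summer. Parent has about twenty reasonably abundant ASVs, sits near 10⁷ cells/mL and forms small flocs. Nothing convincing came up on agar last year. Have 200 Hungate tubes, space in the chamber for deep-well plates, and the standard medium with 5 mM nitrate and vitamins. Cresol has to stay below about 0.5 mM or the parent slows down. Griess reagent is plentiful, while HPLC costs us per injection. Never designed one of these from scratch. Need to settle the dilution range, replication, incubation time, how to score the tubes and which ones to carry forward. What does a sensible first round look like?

I would use Hungate tubes, since plates lose cresol and dry out over long incubations. Put 1 mL of each tenfold dilution into 9 mL of medium with 0.3 mM cresol and your usual nitrate. Start from an actively degrading parent, dispersed anoxically by repeated passage through a fine needle. Check it microscopically, because one floc can seed a whole community.

Use 10 tubes each at 10⁻⁴ and 10⁻⁵, 40 each at 10⁻⁶, 10⁻⁷ and 10⁻⁸, and 10 at 10⁻⁹. Add five uninoculated controls and five without cresol at each of 10⁻⁴, 10⁻⁶ and 10⁻⁷, leaving 30 for transfers.

Incubate at the parent's temperature for eight weeks, keeping negatives for twelve. Turbidity will be faint, so screen fortnightly with Griess, both directly and with vanadium(III) chloride to include nitrate, since nitrite may come and go. Growth or nitrite alone is not a positive, because non-degraders may reduce nitrate first, probably on the vitamins, leaving cresol untouched. The cresol-free tubes will show whether yours do. Shortlist tubes whose nitrate loss clearly exceeds that background (full denitrification of this dose uses about 2 mM). Score them positive only when HPLC confirms cresol loss, then refeed them. Keep incubating the rest, as degradation may start later.

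Carry forward six to ten from the highest confirmed dilutions. Where under a fifth of tubes are positive, about 90% of those should stem from a single degrader, though non-degraders may come along. Freeze glycerol stocks, check by 16S sequencing, and allow time for a second round.

If only low dilutions work, the degrader may be scarce or need a partner, so repeat with 10% filter-sterilised spent medium. A community of two to five members should still give good genomes with long reads.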